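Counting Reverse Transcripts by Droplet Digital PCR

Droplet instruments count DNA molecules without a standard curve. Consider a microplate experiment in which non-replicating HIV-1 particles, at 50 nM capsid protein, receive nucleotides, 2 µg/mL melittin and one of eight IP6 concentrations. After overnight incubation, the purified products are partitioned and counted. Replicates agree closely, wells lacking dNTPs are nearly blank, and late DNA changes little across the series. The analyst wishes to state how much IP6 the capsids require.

Precise counting cannot correct the reaction upstream. Below roughly 2.5 µg/mL, melittin can permit synthesis while masking the IP6 requirement, perhaps because remaining membrane supports the core. Evidence for this boundary is limited, so locate it for each preparation.

Run 1, 2.5, 5, 10 and 20 µg/mL melittin in paired wells containing zero or 40 µM IP6. Divide supplemented by unsupplemented late counts. Select a dose where that ratio levels off high and supplemented yield stays strong, with 10 µg/mL as the first candidate. Then repeat the IP6 series.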